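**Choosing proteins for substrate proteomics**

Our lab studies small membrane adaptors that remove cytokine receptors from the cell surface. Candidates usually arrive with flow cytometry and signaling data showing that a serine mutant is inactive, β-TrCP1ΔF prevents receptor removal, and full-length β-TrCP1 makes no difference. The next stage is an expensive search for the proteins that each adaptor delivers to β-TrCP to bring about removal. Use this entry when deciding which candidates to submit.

Establish that removal needs the ligase before booking instrument time. The incoming data show only that it needs the motif. A mutated site and a covered site are both unavailable to other partners, and the full-length control may not occupy that site as the fragment does.

1. **Silence each paralog, then both.** Use independent siRNAs and measure depletion, by blot where possible. β-TrCP1 and β-TrCP2 can substitute for each other.
2. **Run a known ligase-dependent process alongside.** Prefer one that uses the same motif. Unless it fails, the knockdown may be too shallow to interpret.
3. **Give every condition its own baseline.** Calculate signal with adaptor divided by signal without adaptor, because depletion alone can double a surface level. Compare this with one, meaning no activity, and with the control-siRNA ratio, meaning full activity.
4. **Keep signaling, surface receptor and total receptor separate.** Degradation can stop while some surface removal continues.
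5. **Follow up either knockdown outcome.** Rescue lost activity with siRNA-resistant β-TrCP to exclude off-target effects. Log surviving activity as "persists after knockdown," with any reduction, and keep the candidate. Residual ligase may sustain one process after another has failed.
6. **Base the decision on double knockout and add-back.** Test wild-type and mutant adaptor side by side in parental, knockout and restored cells. This step matters most, because it removes residual ligase and reveals how much activity never needed the motif.

Submit candidates that drop to the mutant's level in the knockout and recover on add-back. If wild type still beats the mutant, broaden the search to other motif partners, allowing for a partial ligase contribution.

These rules rest on one contested example, HIV-1 Vpu acting on tetherin, where siRNA can spare motif-dependent activity that knockout can almost eliminate. Findings vary between labs, so perform step 6 in the line you will submit.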